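Dear colleague,

Have you ever wondered what your tubes do after you put them down? Some purified proteins gather into droplets that arginine readily dissolves at first. By the next day they are harder to recover, possibly because the molecules inside have reorganized.

Sediment samples can be just as restless. Even after a heavy dose of mercury, some keep respiring labelled sugar into carbon dioxide, and nobody knows why the poison fails. Both materials drift towards a later form while apparently in storage.

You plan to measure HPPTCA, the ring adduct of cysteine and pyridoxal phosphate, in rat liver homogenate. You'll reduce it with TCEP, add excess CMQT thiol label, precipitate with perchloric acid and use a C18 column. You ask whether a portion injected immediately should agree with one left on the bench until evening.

Your extract ages too, with acid as its apparent stop and unlabelled HPPTCA as its leftover sugar. I suspect that the evening peak will be larger, and that the first would make liver seem falsely poor in HPPTCA. Unlike aged droplets or stray carbon dioxide, though, your late product is welcome.

In plasma, leftover CMQT labels HPPTCA after acidification, probably as the ring opens. The peak grows for about five hours at room temperature and then holds, while cysteine barely shifts. Liver may differ, so inject one preparation hourly and again next day, without chilling, neutralizing or removing CMQT. Then hold every sample and calibrator long enough to reach the plateau you find.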